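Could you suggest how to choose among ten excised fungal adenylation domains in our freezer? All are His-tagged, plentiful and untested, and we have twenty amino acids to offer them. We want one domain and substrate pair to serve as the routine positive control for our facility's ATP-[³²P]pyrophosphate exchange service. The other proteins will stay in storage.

Screens can lose real positives when their signal takes an extra step, as when dying kidney cells fail to release an injury marker. Exchange requires reversal of adenylation, and a working domain can stay silent, probably because it cannot readily reverse. In substrate assignment, that calls for hydroxylamine trapping.

Some of your ten may be missed this way, but your choice cannot change. A domain that is silent in exchange is useless as its positive control, however active otherwise.

Simply screen by exchange under the service's conditions, such as 5 µM enzyme and 5 mM amino acid for two hours at 25 °C. Pick a pair with strong, reproducible counts above the no-amino-acid control.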